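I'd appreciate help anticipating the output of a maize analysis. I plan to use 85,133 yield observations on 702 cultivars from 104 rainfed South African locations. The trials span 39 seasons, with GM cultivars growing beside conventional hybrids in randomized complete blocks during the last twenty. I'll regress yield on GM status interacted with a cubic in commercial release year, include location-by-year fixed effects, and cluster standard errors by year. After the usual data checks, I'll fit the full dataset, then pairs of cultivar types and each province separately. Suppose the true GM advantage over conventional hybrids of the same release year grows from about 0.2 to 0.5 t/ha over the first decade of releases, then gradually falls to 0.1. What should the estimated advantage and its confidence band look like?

The first thing I'd consider is whether the model could manufacture the rise and fall. A cubic can misplace a sharp peak or bend at the ends, but your assumed truth is one smooth, asymmetric hump, which it approximates well. Erasing that pattern would take errors of roughly 0.3 t/ha, far more than the likely misfit. Location-by-year effects remove shared growing conditions without imposing a hump, and splitting the sample mainly costs precision. Keep the release-year main effects alongside the interaction so that ordinary breeding gains are accounted for.

Precision is more limited than 85,133 observations suggests. Only twenty seasons inform the GM contrast directly, and the same cultivars recur across seasons, a dependence that clustering by year misses. Your band may therefore be somewhat narrow, which you can check by also clustering on cultivar. This would leave the fitted curve unchanged.

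You should see the estimated advantage start near 0.2 t/ha, climb to a rounded peak near 0.5 about a decade into GM releases, and decline towards 0.1. The band should be tightest where both cultivar types are well represented, probably excluding zero around the peak, and flare at both ends. It may well include zero for the newest releases, which have had few seasons of testing, without showing that their advantage has vanished. Pairwise and provincial fits should show similar shapes where they share that trajectory, generally with wider bands. Plot each only across release years containing both types.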